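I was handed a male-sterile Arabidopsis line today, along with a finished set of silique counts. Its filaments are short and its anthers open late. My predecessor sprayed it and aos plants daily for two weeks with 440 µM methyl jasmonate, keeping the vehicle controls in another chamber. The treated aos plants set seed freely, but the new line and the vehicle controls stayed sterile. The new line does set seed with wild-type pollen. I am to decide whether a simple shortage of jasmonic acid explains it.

Normally I would read failed rescue as a lack of response, and the weakness of that reading is that a spray may never reach the anthers. This matters for amino acid conjugates. Even JA-Ile, the active hormone, barely restores fertility when sprayed, and free jasmonic acid is unreliable too. Had this been a conjugate, I would need to see JA-Ile work by the same route first.

But these plants got methyl jasmonate, which rescues dependably, and the very same treatment worked on aos. The control matches the test in compound, dose and schedule. I have no reason to develop another delivery method.

So I will tabulate responding plants and siliques per plant for each genotype and treatment, and take the comparison at face value. A simple shortage of jasmonic acid is unlikely to explain this line. The defect could lie in conversion to the active hormone, in perception or downstream signaling, or outside the pathway altogether. I will write that up and move on to checking jasmonate responses in seedlings and mapping the mutation.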